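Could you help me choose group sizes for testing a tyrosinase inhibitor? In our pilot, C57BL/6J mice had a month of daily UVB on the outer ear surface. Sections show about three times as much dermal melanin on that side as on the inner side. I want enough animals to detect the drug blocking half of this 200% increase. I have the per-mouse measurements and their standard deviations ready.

Establish the effect size first, because that 200% may be far too large. Under one-sided UVB, shaded dermis can drop below normal while the ear's dermal total barely changes. With equal baselines and a conserved total, a ratio R means a true fold change of 2R/(1 + R). Your threefold ratio would then be a 50% gain, with no net excess for the drug to block. That is only an illustration, and the pattern rests on one laboratory's work, so measure it.

1. Add matched shams to a repeat pilot, staining and thresholding everything together.
2. Obtain each mouse's dermal melanin area per millimeter of ear length for both faces.
3. From group means, calculate outer/sham outer, inner/sham inner and total/sham total, with confidence intervals. Treat epidermis separately in the same way.
4. Choose the endpoint. If only the epidermal total rises, it is the better readout of added pigment.
5. Calculate group sizes from half that endpoint's UVB-minus-sham difference and its between-mouse standard deviation.

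Keep sham arms for both drug and vehicle in the main experiment.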